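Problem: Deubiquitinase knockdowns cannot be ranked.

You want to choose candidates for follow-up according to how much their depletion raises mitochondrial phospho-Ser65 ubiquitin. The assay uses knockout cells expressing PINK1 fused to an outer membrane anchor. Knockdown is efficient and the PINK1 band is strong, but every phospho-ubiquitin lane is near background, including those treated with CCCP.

Do not reject the candidates yet. Anchored PINK1 can accumulate without detectable activity, despite reports of Parkin recruitment, probably because it bypasses TOM.

Labs report mixed outcomes, so check your line against wild type, D384A and HSP60 presequence–PINK1(111–581), using vehicle or 10 µM CCCP for three hours. Keep everything from Ile111 onward, preserving the predicted helix that contacts the C-terminal extension. If only wild type and the HSP60 fusion yield phospho-ubiquitin, repeat the knockdowns in depolarized wild-type cells and rank those results.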